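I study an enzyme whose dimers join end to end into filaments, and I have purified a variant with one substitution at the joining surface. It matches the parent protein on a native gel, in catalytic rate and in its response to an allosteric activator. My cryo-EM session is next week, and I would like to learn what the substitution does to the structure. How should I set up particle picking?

Blob-pick for free dimers first, with a box 1.5–2 times the dimer's length, a larger pick for pairs, and no helical symmetry. Altering the joining surface can leave almost nothing for a filament tracer to find. Your assays cannot exclude this, because dimers may catalyze and respond to activator alone, and gel bands do not demonstrate filaments on grids. The residue's position is the better warning, especially if the variant melts below the parent. Evidence is limited, so inspect micrographs beside identically frozen parent protein and add tracing if filaments appear.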